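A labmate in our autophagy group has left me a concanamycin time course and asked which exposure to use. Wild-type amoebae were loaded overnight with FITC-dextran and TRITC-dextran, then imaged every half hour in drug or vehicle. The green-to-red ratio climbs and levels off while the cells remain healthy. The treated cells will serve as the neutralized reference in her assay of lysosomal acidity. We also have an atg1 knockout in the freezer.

The usual approach is to take a strong response in healthy wild type, which can mislead when drug-induced Atg8 puncta are read as autophagic flux. Some puncta may arise without autophagy, so a null strain must then set the longest exposure. Here, though, she only needs a neutralized reference, and the dextran ratio reports acidity directly. No signal is being attributed to autophagy, so the knockout can stay frozen. I will choose the earliest time reliably on the plateau, with healthy cells, and keep her vehicle control.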